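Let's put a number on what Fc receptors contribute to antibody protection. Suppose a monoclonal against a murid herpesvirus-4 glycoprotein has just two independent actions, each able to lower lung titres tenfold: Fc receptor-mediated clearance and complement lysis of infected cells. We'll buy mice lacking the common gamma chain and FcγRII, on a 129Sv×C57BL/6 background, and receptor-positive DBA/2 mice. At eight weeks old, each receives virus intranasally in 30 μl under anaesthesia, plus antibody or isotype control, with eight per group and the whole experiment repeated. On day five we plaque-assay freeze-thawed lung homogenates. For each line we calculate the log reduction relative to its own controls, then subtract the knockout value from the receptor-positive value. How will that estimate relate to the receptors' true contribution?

Let's write down what the subtraction assumes. It comes from comparing knockouts with matched wild-type mice, where every other effector mechanism is shared and cancels. We want receptors plus complement in one line and complement alone in the other, giving two logs minus one log. So we need to ask whether these two lines really share everything else.

Their backgrounds could affect how well the virus grows, but comparing each line with its own isotype controls largely handles that, provided titres stay above the detection limit. What it cannot handle is a strain difference in how the antibody works, since that appears only in the treated animals.

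DBA/2 has exactly such a difference. It carries a loss-of-function mutation in Hc, the gene for complement C5. These mice can deposit C3, but they cannot assemble the membrane attack complex, so they cannot lyse infected cells with complement. Both 129 and C57BL/6 are C5-sufficient, and deleting the Fc receptors leaves that pathway intact. Could C3 opsonisation make up the loss? In our model it cannot, because we specified lysis as the second action.

Now we fill in the board. DBA/2 mice have receptor-mediated clearance but no lysis, so the antibody gives a one-log reduction. The knockouts have lysis but no receptor-mediated clearance, so it also gives one log. The error is as large as the effect we are trying to measure, and repeating the experiment will reproduce it.

Our estimate will therefore be about zero when the true contribution is one log, or tenfold, and we would wrongly conclude that Fc receptors are dispensable. We should replace DBA/2 with C5-sufficient, receptor-positive mice of matched 129Sv×C57BL/6 background, ideally littermates, and confirm serum haemolytic activity in both lines. We would then expect two logs minus one, recovering the true value.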